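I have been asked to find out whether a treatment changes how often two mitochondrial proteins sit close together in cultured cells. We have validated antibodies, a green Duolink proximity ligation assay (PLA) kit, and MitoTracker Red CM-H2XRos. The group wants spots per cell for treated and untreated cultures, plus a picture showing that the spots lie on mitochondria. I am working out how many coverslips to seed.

One stained set would be convenient, but loading this dye before fixation can reduce the PLA spots I detect. Staining both groups alike may not cancel the loss, because uptake follows membrane potential, which treatment could change. I will therefore seed two parallel sets per condition. Spots per cell will come only from coverslips that never receive MitoTracker. The others get the dye and then PLA, to show location and measure mitochondrial content. The evidence is thin and gives no correction factor, so before ever combining them I would compare stained and unstained counts in each condition.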